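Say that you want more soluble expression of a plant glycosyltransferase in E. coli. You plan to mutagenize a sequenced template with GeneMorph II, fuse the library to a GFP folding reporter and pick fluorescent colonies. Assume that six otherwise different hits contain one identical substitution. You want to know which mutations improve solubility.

**Does six out of six establish a benefit?** No. Error-prone PCR libraries can be dominated by a mutation before screening. A neutral one starting at 90% appears in all six about half the time.

**What should you sequence next?** Read about four random, unselected clones from the same pool, since the template cannot establish library frequencies. If they carry the substitution, it is probably background, so examine the differing mutations first.

**When does the substitution earn credit?** Introduce it alone into a sequence-verified parent, and credit it if soluble yield rises.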